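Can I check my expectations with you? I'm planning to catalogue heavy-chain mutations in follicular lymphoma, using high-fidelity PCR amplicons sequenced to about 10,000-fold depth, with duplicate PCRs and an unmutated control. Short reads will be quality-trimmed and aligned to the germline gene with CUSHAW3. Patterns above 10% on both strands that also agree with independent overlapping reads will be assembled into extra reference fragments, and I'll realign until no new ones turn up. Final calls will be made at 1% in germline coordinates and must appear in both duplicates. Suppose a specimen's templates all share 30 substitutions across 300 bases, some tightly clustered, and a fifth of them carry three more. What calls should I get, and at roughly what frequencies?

My first concern is that 30 substitutions in 300 bases means 10% divergence, with more inside the clusters. Some reads will be clipped or lost against germline, biasing the initial frequencies. However, the iterative step addresses this: reads that do align seed mutated fragments, which recruit reads further into each cluster. Because every template shares these changes, no unmutated tumour population competes with them. The three additional changes, at 20%, also clear the 10% threshold for building fragments.

Could that feedback lock in errors? A false pattern would need to exceed 10% on both strands, agree with overlapping reads and appear in both PCRs. High-fidelity amplification and trimmed reads should give errors of roughly 0.1% per site or less, and adding a reference fragment does not change the bases in the reads. Local misalignment is possible, but substitutions without indels leave little ambiguity once matching fragments exist. Reinforced false calls therefore seem unlikely.

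I expect 33 substitutions in germline coordinates: the 30 shared ones at close to 100%, including the clusters, and the three subclonal ones at about 20%, or roughly 2,000 of 10,000 reads each. Both duplicates should agree within a few percentage points, and the unmutated control should give essentially no calls at 1%.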